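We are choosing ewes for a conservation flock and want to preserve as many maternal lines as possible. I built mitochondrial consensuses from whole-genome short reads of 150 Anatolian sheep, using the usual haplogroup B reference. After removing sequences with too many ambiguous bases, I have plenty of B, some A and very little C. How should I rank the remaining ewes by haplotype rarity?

Put the rejected ewes back before ranking. Lineages distant from B can gain false mixed and missing sites even with deep, strictly filtered reads, so you may have discarded the very animals you want.

Assign all 150 using a coding-region tree, and choose a complete reference near each haplogroup's root. Map everyone to each with identical settings to see whether this affects your sheep. Rebuild each consensus from its own haplogroup's alignment. Only then exclude mixed or missing counts above Q3 + 1.5 × IQR, by haplogroup if distributions differ, and recalculate rarity.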